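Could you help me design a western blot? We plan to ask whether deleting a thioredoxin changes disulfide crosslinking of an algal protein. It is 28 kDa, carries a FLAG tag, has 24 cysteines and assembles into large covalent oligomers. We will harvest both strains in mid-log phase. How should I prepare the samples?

With that many cysteines, each subunit may have far more links than it needs to run as an oligomer. When a test is driven well past the point of full response, large changes underneath leave the result untouched. Yeast researchers meet a similar pattern when killing cells with glucose alone: deletions that protect strongly at a just-lethal dose can seem useless at the customary excess.

I suspect your non-reduced lanes could be equally blind, since one disulfide probably retains a subunit as well as several. Both strains would run as oligomer, both would become monomer on complete reduction, and you might wrongly dismiss the thioredoxin.

Look between those extremes, using partial reduction. Lyse without reductant, blocking free thiols with N-ethylmaleimide. Split each lysate into SDS buffers with, as a first try, 0, 1, 4, 10 and 30% β-mercaptoethanol, matching protein concentration and heating. Keep the high doses, because the normally ample 4% can reduce a very cysteine-rich protein only partly. Run the strains side by side, transfer the wells too, and compare oligomer fractions where wild type clearly shows both monomer and oligomer.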